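When you label embedded organoids by adding a lentiviral reporter to the medium, the gel decides the yield. In patient-derived triple-negative breast cancer organoids, set Matrigel allows almost no labeling, while Matrigel mixed 1:1 with 0.5 wt% alginate microgels lets about nine in ten become GFP-positive.

Matrigel hinders vector delivery rather than reporter expression. The microgels may ease diffusion or bind little vector, or the gain may simply come from having half as much Matrigel.

For hand-seeded cultures, pure Matrigel remains appropriate if your organoids already carry the reporter or you transduce them in suspension before embedding, where the composite offers no labeling advantage.

One way to make the microgels is to prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add pure acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm. Blend for 60 seconds, strain through 100 µm and pellet at 20,000g for 20 minutes. Neutralize overnight in medium with 2 mM NaOH, exchange into medium buffered with HEPES and bicarbonate for another night, and pellet again. Mix the packed slurry 1:1 with Matrigel at 4 °C, seed or print, and set at 37 °C for 5–10 minutes.

Do not add more alginate. In mouse intestinal organoids, this mixture preserves crypt shape, whereas 1 wt% microgels or a 2:1 slurry-to-Matrigel ratio makes crypts shorter and wider. Print near the medium, because deeply placed intestinal organoids stall.

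For other organoid types or vectors, the benefit is not established, so run a small pilot with the composite as your first choice. Give the same overnight dose over set composite, pure Matrigel and, if seeding by hand, Matrigel diluted 1:1 with medium. Include suspension-transduced and vector-free controls, and use whichever gel labels well and holds its shape. If only suspension works, transduce before embedding, and if nothing works, check the vector and dose.

For these breast cancer organoids, expect the composite to work and simply titrate your dose. Divide the labeled organoids you need by the product of organoids per well and positive fraction, starting from 0.8–0.9. Obtaining 100 at 50 per well takes about three wells. A positive organoid can still contain unlabeled cells, so score cells if uniformity matters.

To label after the gel has set, embed in the 1:1 composite and add the vector to the medium overnight.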